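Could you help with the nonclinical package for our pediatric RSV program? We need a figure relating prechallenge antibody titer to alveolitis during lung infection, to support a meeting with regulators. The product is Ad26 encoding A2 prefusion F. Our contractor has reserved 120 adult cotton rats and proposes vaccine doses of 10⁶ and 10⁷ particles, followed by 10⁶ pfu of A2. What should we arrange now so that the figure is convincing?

Revise the contract first, or your figure will be almost empty. Seropositive rats resist A2 even at that tenfold inoculum, which also tends to inflate background alveolitis.

Specify 10⁵ pfu of RSV B Wash 18537, and move most vaccinees to between 2×10⁵ and 6×10⁵ particles, weighted low. Your proposed doses would block the B strain too. This range may not transfer exactly, so use a pilot to find where about three quarters seroconvert. Then plot the seropositive, infected animals separately against controls, stating that rodent findings cannot rule out infant risk.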